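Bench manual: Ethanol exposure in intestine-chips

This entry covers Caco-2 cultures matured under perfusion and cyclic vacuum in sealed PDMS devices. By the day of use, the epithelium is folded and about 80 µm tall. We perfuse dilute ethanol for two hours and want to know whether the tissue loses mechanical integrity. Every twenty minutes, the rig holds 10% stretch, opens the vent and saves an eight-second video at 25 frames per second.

The valuable detail is that the camera runs after the vent opens. Epithelium this mature may leave static stretch unchanged, since PDMS dominates stiffness, while making recoil take about half again as long.

1. Verify that plateau strain scales linearly with vacuum, because the analysis depends on it.
2. Convert widths to strain and fit ε(t) = ε_rest + A·exp(−t/τ_c), omitting any immediate jump. Examine residuals to see whether one retardation time, τ_c, describes the return.
3. Record ethanol-free chips alongside, because healthy values should stay level.
4. Strip each chip with trypsin for about an hour, confirm it is bare and record again through identical air lines. This reveals how much delay comes from the apparatus.
5. Read a decline toward that value as lost integrity only when it exceeds scatter among releases and chips. It is not a modulus.

Experience elsewhere is mixed. Before relying on this readout, establish that intact and stripped chips differ on your rig and that junction images agree with the timing.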